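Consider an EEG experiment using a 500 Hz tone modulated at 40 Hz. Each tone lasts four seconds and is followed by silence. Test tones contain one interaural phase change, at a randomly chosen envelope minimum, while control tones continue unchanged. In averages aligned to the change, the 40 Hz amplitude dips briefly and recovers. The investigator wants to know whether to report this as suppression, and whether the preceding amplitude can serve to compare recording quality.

The first thing to establish is how often the phase changes. When it switches regularly, several times per second, the evoked waveforms form a harmonic series. If the switches fall at envelope minima, one harmonic coincides with the modulation rate and may inflate a 40 Hz peak. Such designs are more safely checked with modulation near 80 Hz, where the harmonics have faded.

Here each tone contains a single change. There is no switch rate and therefore no harmonic series, and the interval before the change contains no response to it. The ordinary analysis applies, and the modulation can stay at 40 Hz.

Average the trials aligned to the change, and align controls to matching envelope minima. Extract the 40 Hz amplitude over time, express it relative to the preceding baseline, and compare conditions within listeners. Report the depth and duration of the dip as transient suppression, the familiar effect of an isolated phase change. For recording quality, compare baseline amplitudes as planned, alongside noise levels and the proportion of rejected trials.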